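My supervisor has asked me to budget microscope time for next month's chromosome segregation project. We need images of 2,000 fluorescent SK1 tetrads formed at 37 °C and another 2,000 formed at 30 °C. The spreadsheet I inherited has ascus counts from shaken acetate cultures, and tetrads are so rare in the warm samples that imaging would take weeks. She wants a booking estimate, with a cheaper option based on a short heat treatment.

My estimate is 2,000 divided by the tetrad fraction, converted from cells to imaging hours, so that fraction matters most. Near SK1's heat limit, liquid can give roughly tenfold fewer asci than agar. Before offering a heat pulse, which changes the experiment, I will spread three independent YPD cultures on sporulation plates (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) for ten days at each temperature. I will base the booking on those plates, counting only four-spored asci as usable, because incomplete asci would flatter the yield.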